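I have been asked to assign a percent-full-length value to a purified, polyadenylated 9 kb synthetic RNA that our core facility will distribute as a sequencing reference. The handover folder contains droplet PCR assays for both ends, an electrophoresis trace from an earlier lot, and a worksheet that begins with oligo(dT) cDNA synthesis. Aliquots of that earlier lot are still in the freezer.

What catches my eye is the oligo(dT) reaction in a tube. The enzyme must travel nearly 9 kb for both targets to end up on one cDNA. Every early stop will turn a good RNA into a 3′-only signal, and I could miss half or more of the intact molecules. Hexamers would separate the ends too.

I will start with one-step RT-ddPCR, so that each RNA is enclosed before it is copied. For two regions on purified synthetic material, this can come close to electrophoresis.

I also need to discount ends that meet by accident. I will convert each negative-droplet fraction to a Poisson mean with λ = −ln(fraction negative). Then λlinked = λ5′ + λ3′ − λany, where λany comes from droplets negative for both. I will report λlinked/λ3′ and state that denominator.

One-step can miss regions as well, and nobody knows why it performs differently between labs. Before assigning a value, I will rerun the earlier lot by electrophoresis and put the same aliquot through my assay. A large shortfall would send me back to the workflow.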